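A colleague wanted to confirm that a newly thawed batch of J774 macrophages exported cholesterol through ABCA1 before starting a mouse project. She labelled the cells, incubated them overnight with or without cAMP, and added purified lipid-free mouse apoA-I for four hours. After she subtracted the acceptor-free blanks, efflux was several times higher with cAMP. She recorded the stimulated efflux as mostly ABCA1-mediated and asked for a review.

Label reaches the medium by whichever routes the acceptor supports. With apoB-depleted mouse serum, mature HDL draws cholesterol mainly through other pathways, so ABCA1 may account for only about 1 percentage point of a 10-12% total. Her acceptor, however, was lipid-free apoA-I, which depends on ABCA1 and brings no mature HDL into the well.

Her usual reading is therefore right, and the severalfold rise confirms induction. She should report both blank-corrected values, give stimulated minus unstimulated efflux as the ABCA1 estimate, and go ahead with this batch.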